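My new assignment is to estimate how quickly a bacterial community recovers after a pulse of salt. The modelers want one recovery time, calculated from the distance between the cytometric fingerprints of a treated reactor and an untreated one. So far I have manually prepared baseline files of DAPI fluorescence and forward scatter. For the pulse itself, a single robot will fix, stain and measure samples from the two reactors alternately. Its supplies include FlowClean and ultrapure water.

That recovery time depends on what happens between samples. Cells carried from one reactor's sample into the other's shrink the distance, while cleaner damage can move fingerprints without any biological change.

So my first decision is to dilute the FlowClean to 1%, using 2 mL plus 198 mL of ultrapure water. The entire sample route gets that after each acquisition, then ultrapure water twice. Undiluted product would buy almost no extra cell removal over water, and both it and a tenfold dilution can deform the patterns I'm fitting.

The modelers need to allow for roughly 1–4% of each sample's cell concentration reappearing in the next. Assuming 0.1% would let them mistake borrowed cells for a returning population.

This wash has not been widely validated, so before the pulse I'll process about ten alternating reactor samples and water blanks, calculating 100 × blank concentration / previous sample concentration. I'll also require fingerprints to agree with manual and water-wash controls as closely as replicates do. Only then will I fit recovery, marking any reappearance small enough to be carryover.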